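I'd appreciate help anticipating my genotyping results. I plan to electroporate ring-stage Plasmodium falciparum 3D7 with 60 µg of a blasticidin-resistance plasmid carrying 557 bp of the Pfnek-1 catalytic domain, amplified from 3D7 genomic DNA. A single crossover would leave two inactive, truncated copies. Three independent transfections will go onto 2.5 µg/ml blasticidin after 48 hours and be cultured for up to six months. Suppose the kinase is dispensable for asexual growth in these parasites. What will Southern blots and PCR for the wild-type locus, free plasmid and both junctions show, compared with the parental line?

Expect disruption, probably in all three cultures. Both junction PCRs should become positive, and Southern blots should show the predicted integration fragments as the wild-type band fades. The parental line will show only the wild-type locus.

A locus that resisted recombination would prevent this, but 557 bp of isogenic sequence is normally adequate, and three transfections over six months give ample opportunity. Episomes segregate poorly, so blasticidin gradually favours integrants when losing the kinase costs nothing.

Uncloned cultures may retain some wild-type signal and free plasmid, while disrupted clones should lack the wild-type product. Plasmid PCR and a plasmid-sized band can persist even in clones, because tandem copies often integrate.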